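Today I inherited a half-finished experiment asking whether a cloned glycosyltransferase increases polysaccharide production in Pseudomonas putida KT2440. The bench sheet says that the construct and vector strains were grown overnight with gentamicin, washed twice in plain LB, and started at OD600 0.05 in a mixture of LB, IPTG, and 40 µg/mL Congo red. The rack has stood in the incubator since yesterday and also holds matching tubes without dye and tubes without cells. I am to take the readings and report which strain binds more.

The word gentamicin makes me check where it went. If it is present in the dye broth, it can precipitate Congo red, and centrifugation then removes dye that no polysaccharide ever bound. Even a matched cell-free tube would not reliably correct that. On this sheet, though, the drug stops at the overnights. The cells were washed, and the assay mixture is just LB, inducer, and dye. That problem does not apply, so I will finish the experiment as it was set up.

First I will break up the pellicles and disperse each culture, setting aside a little for biomass measurement and plating. Next I will centrifuge samples from all the tubes, controls included, at 14,000 × g for five minutes. I will draw off the supernatants without disturbing the pellets and read them at 490 nm, with plain LB as the zero.

For each culture, I need its own reading, S, the reading from its partner without dye, B, and the reading from dye medium without cells, C. The percentage bound is 100 × [1 − (S − B)/C]. Subtracting B removes any color that the bacteria secreted, and dividing by C expresses what remains relative to the dye available. I will use the undyed cultures to compare growth, and normalize to biomass if the strains differ.

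As usual after growth without selection, I will spread dilutions of the reserved cells on agar with and without gentamicin. The selective count divided by the nonselective count estimates the fraction that kept the plasmid. I will report it beside the binding values, because heavy loss would tend to understate the gene's effect.

Then I can compare construct with vector across the replicates and read greater dye removal as greater binding. I have no reason to remake the medium or restart the cultures.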